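Dear student,

Someone imaging RNA in zebrafish might assume that a dye can go on either end of the guide that steers Cas13 to its target. Yet dye on the protein-binding end can abolish labelling, probably by upsetting folding or recognition, while dye on the other end helps.

Similarly, three HA epitopes on the tail of the human TRPM2 channel nearly silence its peroxide response, probably by disturbing a gating domain, although it still reaches the cell surface. Both molecules arrive safely, but their labels change what they can do.

Now to your project.

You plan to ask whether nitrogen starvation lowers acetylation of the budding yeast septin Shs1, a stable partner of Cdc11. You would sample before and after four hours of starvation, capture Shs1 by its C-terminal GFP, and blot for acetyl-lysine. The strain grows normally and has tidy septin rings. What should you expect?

You too would be questioning the very molecule that bears the label, and tidy rings promise no more than the channel's surface delivery. Expect weak signal even before starvation, leaving little room to see a fall. You could wrongly decide that starvation does nothing.

C-terminal GFP greatly reduces detectable Shs1 acetylation, though nobody knows how. Switching ends, which rescues the guide, is untested here, and even a small triple-HA tag appears harmful. Instead, recover untagged Shs1 through Cdc11-GFP, resolve it on a 7.5% gel, and compare fed and starved cells by acetyl-lysine signal per unit of Shs1.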